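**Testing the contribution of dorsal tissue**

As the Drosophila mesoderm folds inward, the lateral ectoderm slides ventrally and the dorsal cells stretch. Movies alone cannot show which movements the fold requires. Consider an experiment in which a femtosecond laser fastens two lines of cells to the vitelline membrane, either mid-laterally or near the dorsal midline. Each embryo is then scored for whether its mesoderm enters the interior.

Focus on the interface of epithelium and membrane at every point along both lines. A bond formed here lasts throughout invagination, presumably because the two surfaces fuse. The apical cytoplasm is a tempting target, but a focus only 2–5 μm below the tissue surface produces temporary restraint: cells resist, break loose and move more normally again. A difference in depth could therefore masquerade as an effect of line position. Because this guidance rests on experience rather than measured failure rates, confirm that treated cells stay put for the whole process before scoring any embryo.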